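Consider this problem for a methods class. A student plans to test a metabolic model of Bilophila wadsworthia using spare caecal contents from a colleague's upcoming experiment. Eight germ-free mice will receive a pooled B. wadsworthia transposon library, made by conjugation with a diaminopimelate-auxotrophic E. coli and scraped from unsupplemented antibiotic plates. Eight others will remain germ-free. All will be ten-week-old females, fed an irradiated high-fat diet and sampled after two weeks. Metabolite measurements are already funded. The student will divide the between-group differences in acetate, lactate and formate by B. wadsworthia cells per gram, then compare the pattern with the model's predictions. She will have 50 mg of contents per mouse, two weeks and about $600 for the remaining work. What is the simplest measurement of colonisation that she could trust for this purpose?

My first thought is species-specific qPCR. Plating a fastidious anaerobe risks undercounting, and microscopy is awkward amid caecal debris. A single-copy target should survive in nearly every member of a transposon pool, and 50 mg is ample. Dead cells and replicating chromosomes can inflate the count, but a shared denominator error would rescale all three metabolites together, preserving their pattern.

What could change the pattern? Each concentration balances production against consumption and absorption, so I would read the differences as net effects. Even then, assigning them to B. wadsworthia assumes that nothing else colonised, which its own qPCR cannot tell me.

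Germ-free recipients and irradiated food make outside contamination unlikely, leaving the inoculum. Omitting diaminopimelate should stop the E. coli donor growing, but does it guarantee its absence? The donor carries the transposon's resistance marker, non-growing cells can escape lysis, and neighbouring cells may release diaminopimelate. Scraping collects everything without purification. In a gut with just one competitor, which itself makes diaminopimelate, cross-fed survivors or rare escapees might expand.

That is only a risk, but E. coli produces acetate, lactate and formate, while B. wadsworthia can consume the last two. A mixed population could reverse the sign of a difference, and the germ-free controls would not reveal why. Universal 16S qPCR would simply count both organisms together, while a negative culture on plain medium could miss an auxotroph.

So I would use qPCR for a single-copy B. wadsworthia gene such as tpa, on DNA from weighed contents, with a genomic standard curve prepared in germ-free material, reporting genome equivalents per gram. My one precaution is an E. coli-specific qPCR on the same sixteen extracts, withholding the single-species interpretation wherever it is appreciable. Two dye-based assays should fit her time and budget.

I am confident the count will be adequate, and I expect B. wadsworthia to dominate, but not surely enough to skip that second assay.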